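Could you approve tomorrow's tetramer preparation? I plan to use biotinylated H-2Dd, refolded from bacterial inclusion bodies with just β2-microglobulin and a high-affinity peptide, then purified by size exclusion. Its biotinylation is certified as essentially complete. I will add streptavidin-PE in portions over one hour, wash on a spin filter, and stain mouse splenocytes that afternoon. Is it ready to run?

Yes, once two things are considered. Underbiotinylated monomer spoils many tetramers, but your certificate disposes of that.

A one-hour step with H-2Dd also brings to mind incomplete exchange. When a ligand must push out a protein that weakens its binding, replacement can lag, and the unreleased protein survives washing. Empty H-2Dd held by the chaperone TAPBPR does exactly this, leaving an EC50 about 2.5-fold higher after an hour. That material needs tenfold excess peptide overnight at 4 °C, followed by a gel.

Your protein has never met TAPBPR. It folded around its peptide, so there is nothing to displace, and your hour serves only to join biotin to streptavidin, which is fast. Assemble, wash and stain on the schedule you propose.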